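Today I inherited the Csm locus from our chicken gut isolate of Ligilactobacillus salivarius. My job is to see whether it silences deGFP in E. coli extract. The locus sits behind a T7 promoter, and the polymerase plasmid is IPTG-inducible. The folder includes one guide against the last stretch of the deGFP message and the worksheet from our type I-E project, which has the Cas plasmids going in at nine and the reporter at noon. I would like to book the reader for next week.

That gap between nine and noon stands out. It suits Cascade, which represses better after pre-expression, but the same wait can leave a type III-A complex with no visible repression. Nobody knows why, and I am taking it out of the worksheet.

My 12 µL reactions will receive everything at once: 1 nM plasmid encoding Csm, Cas6 and the array, 0.5 nM deGFP plasmid, 0.2 nM polymerase plasmid and 0.5 mM IPTG. I will load two 5 µL wells from each and immediately begin a 16-hour read at 29°C.

The inherited guide could also miss real activity because it binds so late. Support for that is thin, so I will test it beside several new guides near the start of the message, all free of anti-tags, the flanks that pair with the crRNA tag.

After subtracting the mix-only signal from all endpoints, I will divide each by the nontargeting value. I want a ratio below one across three independent experiments, supported by Welch's t-test, with a template-strand guide staying near one. A flat result would only send me to other early targets.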